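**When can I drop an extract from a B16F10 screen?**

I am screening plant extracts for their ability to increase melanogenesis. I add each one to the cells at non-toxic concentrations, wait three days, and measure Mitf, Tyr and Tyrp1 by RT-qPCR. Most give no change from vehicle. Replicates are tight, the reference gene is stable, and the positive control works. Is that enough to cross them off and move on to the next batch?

Not until you have tried them alongside a dose of αMSH too low to act by itself. Melanocytes normally get this hormone and other inputs from neighboring keratinocytes. Your monoculture omits them, so extracts that enhance those inputs can score as negatives. A positive control drives the pathway unaided and passes regardless.

1. **Set the priming dose.** This matters most. Test 0.02 to 20 nM αMSH and keep the highest concentration at which transcripts, tyrosinase activity and melanin stay at baseline. A reasonable first guess is 0.2 nM. A saturating dose may conceal enhancement.
2. **Lay out the plate.** Include vehicle, priming alone, 20 nM αMSH, and every extract dose both primed and unprimed, with equal solvent. If space is short, do the primed wells first.
3. **Treat the cells.** Add hormone and extract simultaneously in phenol red-free medium, and isolate RNA after 72 hours.
4. **Check the controls.** Reduce the priming dose if it shifts the baseline. Expect 20 nM to raise Mitf and Tyr, but not necessarily Tyrp1.
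5. **Analyze the data.** Use 2^(−ΔΔCt), calibrating primed samples to priming alone and unprimed samples to vehicle. Test the extract-by-αMSH interaction with a two-way ANOVA on ΔCt.
6. **Confirm dose-dependent hits in primed cells.** Read L-DOPA oxidation at 475 nm and cellular and secreted melanin at 405 nm. Subtract extract blanks and normalize to protein.

You can also let keratinocytes provide the input, although sensitivity may be lower. Seed HaCaT cells, add one B16F10 cell per five HaCaT the next day, and treat 12 hours later. Verify that all primers, including the reference pair, are mouse-specific.

Label extracts that need priming as potentiators. Your present negatives remain untested for potentiation, and any that made cells more dendritic particularly deserve another look. The evidence is limited and mainly concerns transcripts, so the rescue rate is unknown. A hit also does not prove an effect in human skin.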